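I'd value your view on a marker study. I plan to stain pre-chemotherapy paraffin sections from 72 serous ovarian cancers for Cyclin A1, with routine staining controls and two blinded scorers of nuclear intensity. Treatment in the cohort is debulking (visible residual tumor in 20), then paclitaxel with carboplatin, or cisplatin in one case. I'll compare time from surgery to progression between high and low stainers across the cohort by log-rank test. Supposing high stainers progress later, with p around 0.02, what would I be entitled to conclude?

Your marker is fixed in the tissue before chemotherapy, so treatment cannot have altered it. Some antigen may be lost during fixation and storage, but unless block age or handling tracks outcome, that would tend to blur a difference rather than create one.

The next step matters more. You stain the tumor that was removed, while progression comes from what remained. Twenty patients have visible residual disease, a strong determinant of early progression, and a moderate excess of them among low stainers could contribute substantially to your result. Nothing given shows such an imbalance, but the log-rank test doesn't account for it.

Finally, time to progression combines the tumor's natural pace with its drug response. Everyone received platinum and paclitaxel, the single cisplatin case being immaterial, so you cannot separate slower growth from greater chemosensitivity.

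With a cutoff chosen beforehand, you could conclude that high Cyclin A1 staining is associated with later progression in this surgically debulked, platinum-taxane-treated cohort. Report the hazard ratio and its interval. Calling it independently prognostic would require adjustment for residual disease, stage and grade, and claiming that it predicts chemotherapy benefit would require a differently treated comparison group.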